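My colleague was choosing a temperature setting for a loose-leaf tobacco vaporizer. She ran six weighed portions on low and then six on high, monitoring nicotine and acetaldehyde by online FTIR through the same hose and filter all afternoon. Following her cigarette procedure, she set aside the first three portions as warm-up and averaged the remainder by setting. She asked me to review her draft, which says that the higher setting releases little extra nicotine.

The conclusion is premature, because the high setting was always measured through a dirtier path. Condensate from heated tobacco can increasingly retain nicotine, even where cigarettes read consistently, and her discarded portions were probably the most reliable. This is unconfirmed for her vaporizer, so she should check whether nicotine peaks drift behind acetaldehyde. She should then repeat each setting in short runs, each with a clean hose and new filter, and compare only the opening portions, before nicotine weakens or the two peaks part.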